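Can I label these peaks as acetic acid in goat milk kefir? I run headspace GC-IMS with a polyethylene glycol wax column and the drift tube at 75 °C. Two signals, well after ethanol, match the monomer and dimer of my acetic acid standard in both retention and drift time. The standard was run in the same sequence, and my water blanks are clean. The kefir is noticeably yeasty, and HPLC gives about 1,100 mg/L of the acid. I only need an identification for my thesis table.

Yes, label them as the acetic acid monomer and dimer.

The time to distrust such a match is when a yeasty ferment is run on a 5%-phenyl column. There the acid comes out early, and ethyl acetate and diacetyl can land on its positions, even while several hundred milligrams per liter of real acid give no signal. Experience with that overlap varies between labs, so anyone using that phase should check with all three standards and a low-yeast sample containing at least as much acid.

You are using wax, however. This polar phase holds acetic acid strongly, so it emerges long after ethyl acetate, ethanol and diacetyl. Your signals sit well after ethanol, as expected, and neither aroma compound is a plausible source of them. A polar column is the very remedy I would suggest for the overlap.

The usual identification therefore applies. Record the retention time and the drift times relative to the reactant ion peak, cite the same-sequence standard and clean blanks, and take the concentration from HPLC. You have no need for a hotter drift tube or a comparison product.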